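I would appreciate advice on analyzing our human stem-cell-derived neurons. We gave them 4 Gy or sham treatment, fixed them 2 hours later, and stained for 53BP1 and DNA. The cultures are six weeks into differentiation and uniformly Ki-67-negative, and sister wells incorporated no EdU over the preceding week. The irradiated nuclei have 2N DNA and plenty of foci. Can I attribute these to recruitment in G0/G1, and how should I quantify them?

Yes, you can. That attribution is risky in proliferating cultures, where cells irradiated in G2 or mitosis can divide and be scored as G1, so a parallel culture with mitosis blocked is needed. Your week without EdU incorporation, backed by absent Ki-67, shows that these cultures are not dividing. Nocodazole would add nothing.

Score about 200 nuclei per condition in each of three independent differentiations, using the same focus threshold throughout. Subtract the matching sham's positive fraction from the irradiated fraction, and report the difference as radiation-induced 53BP1 recruitment in noncycling neurons.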